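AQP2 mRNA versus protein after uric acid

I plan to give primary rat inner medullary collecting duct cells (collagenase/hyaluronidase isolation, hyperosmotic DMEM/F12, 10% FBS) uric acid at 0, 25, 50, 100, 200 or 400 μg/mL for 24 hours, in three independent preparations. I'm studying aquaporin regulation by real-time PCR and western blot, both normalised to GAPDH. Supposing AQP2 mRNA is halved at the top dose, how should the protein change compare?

I start with timing, because protein can only follow its message as fast as the existing pool turns over. Taking a rough AQP2 protein half-life of 6 to 12 hours, 24 hours allows two to four half-lives. If the mRNA halved immediately and translation stayed unchanged, protein would reach about 53 to 63% of control. The message will probably take several hours to fall, which moves my estimate to roughly 60 to 75%.

Next I wonder whether the top dose simply injures the cells. At 400 μg/mL, uric acid is about 2.4 mM, several times its equilibrium solubility in sodium-rich medium, so some could crystallise and the dissolved dose could plateau. However, collecting duct cells normally face concentrated urine with urate around the millimolar range, and 24 hours is a fairly short exposure. Cell loss alone would also remove GAPDH along with AQP2. To halve the ratio, toxicity would have to kill about half the AQP2-expressing cells selectively, or substantially disturb the survivors. That seems less likely than a response in living cells, and looking for crystals and checking viability at harvest would help establish which it is.

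I also consider whether AQP2 itself runs out, since primary cultures lose expression without vasopressin or cAMP stimulation. The hyperosmotic medium helps sustain it, and the untreated wells share any drift. The decline would have to bring the control band near background to hide the effect, which would be obvious on the blot.

So I expect the protein to fall in the same direction, by a similar or somewhat smaller amount, most likely to about 60 to 75% of control when the glycosylated and unglycosylated bands are counted together. That modest lag needs no separate mechanism, whereas a fall well beyond half would suggest additional degradation, reduced translation or an earlier, deeper dip in mRNA.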